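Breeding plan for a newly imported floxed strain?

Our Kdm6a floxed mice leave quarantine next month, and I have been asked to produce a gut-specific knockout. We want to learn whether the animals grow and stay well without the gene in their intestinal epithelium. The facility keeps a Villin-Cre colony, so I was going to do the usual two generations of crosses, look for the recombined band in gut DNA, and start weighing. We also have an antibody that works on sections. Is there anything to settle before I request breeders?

Settle which Villin-Cre line that is, because the available one could give you a false negative. In mice, removing Lsd1 from the entire intestinal epithelium with JAX 021504 causes poor weight gain beginning at 2-4 weeks, and most animals have diarrhea by 12 weeks. The constitutive Robine line can leave Lsd1 in 10-40% of the epithelium, and those knockouts look healthy when unchallenged. The escaping crypts probably compensate, although genetic background or housing might account for the contrast.

Here is the order I would work in.

1. Get the facility line's stock number or allele, and choose your driver on that basis before breeding a cohort. JAX 021504 is a reasonable candidate for lifelong deletion.
2. Stain small intestine and colon from the first knockouts for KDM6A, together with Cre-negative littermates. Scan along the tissue for groups of crypts that still express it. Your recombined band would appear even if many cells escaped.
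3. If patches remain, limit your conclusion. A healthy animal then shows that partial loss is tolerated and cannot show that total loss is harmless. Such mice are still useful for local defects in the deleted crypts.
4. Findings vary from lab to lab, so raise small knockout cohorts with the facility line and a fully deleting line side by side, each with its own littermate controls. Compare weight and stool from 2 to 12 weeks. If only one shows a deficit, the driver matters in your colony, whatever the cause.

Is ordering JAX 021504 sure to solve it? No. You can rely on staining to show whether expressing crypts remain, and on a patchy knockout being unable to prove a gene dispensable. That stock is only a candidate until you stain, since efficiency can vary between floxed alleles, and it isn't established that patchiness hides phenotypes for genes other than Lsd1. Expand whichever cross your sections show to be completely deleted.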